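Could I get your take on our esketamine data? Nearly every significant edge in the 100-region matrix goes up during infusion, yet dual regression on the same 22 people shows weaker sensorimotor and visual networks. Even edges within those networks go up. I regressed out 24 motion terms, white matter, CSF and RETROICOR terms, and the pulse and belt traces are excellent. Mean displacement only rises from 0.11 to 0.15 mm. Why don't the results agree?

Most likely, esketamine adds spatially structured artefact that survives your regressors, even with excellent traces. That lifts Pearson correlations, including those within networks. Dual regression fits the networks together and largely discounts what they share, so their specific contributions can weaken at the same time.

Try ICA denoising first, since under ketamine it can turn mostly increased edges into mostly decreased ones. Classify components with FIX, check the labels in both states, and regress the noise together with your confounds. As a control, substitute phase-randomised copies of those components. If edges still fall, suspect signal loss from the extra regressors.

I'd suspect breathing next. RETROICOR leaves the slow effects of breathing depth, CO2 and heart rate, and spatial ICA misses global noise. Add respiratory volume per time and heart rate, convolved with their response functions. If these alone remove the increase, that favours a physiological source. Altered arousal could also produce a neural global signal. Check motion by censoring above 0.2 mm and matching frame counts.

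Plot each person's change in global signal standard deviation against their change in mean edge strength, then try global signal regression. It recentres correlations, so look for sensorimotor and visual edges falling more than the rest.

Should the mismatch persist, compare the stage one time course amplitudes. With variance normalisation, weaker dual regression maps can reflect smaller network fluctuations, so rerun without it.

I'd favour the ICA result, but report results with and without ICA and global regression, since both can remove neural signal. Record end-tidal CO2 if you scan again.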